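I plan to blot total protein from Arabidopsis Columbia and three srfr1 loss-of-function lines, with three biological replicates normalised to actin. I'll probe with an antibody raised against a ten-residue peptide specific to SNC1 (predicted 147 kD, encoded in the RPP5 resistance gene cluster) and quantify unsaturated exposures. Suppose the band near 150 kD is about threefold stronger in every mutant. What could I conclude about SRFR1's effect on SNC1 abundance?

Three mutant lines agreeing makes a stray background mutation an unlikely cause, and replicated, unsaturated, actin-normalised blots can readily resolve a threefold difference.

Could the band be something other than SNC1? The RPP5 cluster encodes related receptors of similar size, including RPP4, and these may also rise when defence is activated. That would be a real difficulty for an antibody raised against a whole conserved domain. This one, however, targets a short peptide specific to SNC1. To create the result, another protein would have to bind well despite lacking that sequence, migrate near 150 kD and increase enough in the mutants to dominate the signal. An unchanging background band would only shrink the apparent difference. An snc1 null lane would formally confirm the identity, but the epitope and the matching size make SNC1 the reasonable assignment.

The blot measures steady-state abundance, which reflects both synthesis and degradation. SNC1 signalling can increase its own transcription through salicylic acid, so the result does not specify whether SRFR1 acts on the transcript, on protein turnover or on both, or whether it acts directly.

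I could conclude that SRFR1 negatively regulates SNC1 abundance. It normally keeps the protein low, and its loss allows roughly three times as much SNC1 to accumulate as in Columbia.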